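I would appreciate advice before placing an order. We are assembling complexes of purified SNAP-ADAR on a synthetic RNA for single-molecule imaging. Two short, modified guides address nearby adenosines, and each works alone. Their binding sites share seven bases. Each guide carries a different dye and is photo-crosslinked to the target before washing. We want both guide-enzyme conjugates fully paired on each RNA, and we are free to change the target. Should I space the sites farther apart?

Yes, separate the binding sites so that each guide has its own complete footprint. Redesign is often needless when the goal is simply two edits in cells, because short guides seem to edit and move on. Your guides are crosslinked in place, and your desired product requires both to be present. They cannot take turns on those seven bases.

First, rebuild the target with both full binding sequences and a spacer between them, which lets you keep your guides. Try a few spacer lengths, since the enzymes also need room, and check the predicted folding.

Next, confirm that each conjugate alone binds and crosslinks to the new RNA. Then add both, crosslink, wash and image. Include single-guide samples to measure bleed-through and a sample without target to measure nonspecific sticking.

Finally, count the spots carrying both dyes, allowing for incomplete labeling and chance colocalization, and choose a spacing at which neither guide reduces the other's loading. Sequential addition to the old target would not help, because the first crosslinked guide would stay put.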